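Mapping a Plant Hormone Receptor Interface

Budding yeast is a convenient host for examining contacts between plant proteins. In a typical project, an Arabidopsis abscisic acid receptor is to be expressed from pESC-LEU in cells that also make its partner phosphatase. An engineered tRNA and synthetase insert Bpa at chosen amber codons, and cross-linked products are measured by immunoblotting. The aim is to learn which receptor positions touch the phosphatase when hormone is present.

Most workers would first clone into the unmodified vector. This risks missing contacts, because a leucine tRNA gene beginning 463 nucleotides upstream of the LEU2 start codon reportedly causes a large drop in Bpa incorporation. Disable it before introducing amber codons. Verify that its HpaI and SfoI sites are unique, excise the intervening segment, and religate the blunt ends. Confirm the junction sequence and growth on leucine-free medium. Other LEU2 vectors should be searched for the same gene. Since the effect has been described only qualitatively, gauge it by expressing one receptor mutant from both original and repaired vectors.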